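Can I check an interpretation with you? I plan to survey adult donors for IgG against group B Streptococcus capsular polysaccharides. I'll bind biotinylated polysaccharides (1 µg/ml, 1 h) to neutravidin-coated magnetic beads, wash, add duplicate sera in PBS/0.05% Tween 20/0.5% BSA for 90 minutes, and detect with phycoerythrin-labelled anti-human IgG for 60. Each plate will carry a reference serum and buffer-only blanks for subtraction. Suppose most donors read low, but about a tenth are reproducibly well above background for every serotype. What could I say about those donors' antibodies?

The detail I'd focus on is that these donors are high for every serotype. Capsular antibodies are largely type-specific, and although repeated colonisation and some cross-reactivity can broaden a response, a distinct group positive for everything points towards something all the beads share.

The obvious shared component is neutravidin. It is deglycosylated egg-white avidin, and some people have IgG against avidin, plausibly from dietary exposure. Removing the sugars leaves its protein epitopes largely intact. Your beads carry plenty of it, so such antibodies could give a strong, reproducible signal with every polysaccharide. They need only be present in a minority of adults to explain your whole group, which is quite plausible. IgG sticking to the bead surface would look similar, and Tween and BSA won't eliminate every such serum.

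Your controls can't distinguish these possibilities. Buffer blanks contain no human IgG, the reference serum says nothing about another donor's background, and duplicates simply repeat it.

For now, you can say only that these donors have IgG that binds the coated beads. The likeliest explanation is antibody to neutravidin or another shared bead component, possibly on top of some real capsular responses. Run each serum against neutravidin beads without polysaccharide, ideally biotin-blocked, and test preincubation with soluble neutravidin and, separately, free unbiotinylated polysaccharide. Real capsular binding should exceed the control beads and be inhibited by the matching polysaccharide. If neutravidin removes the signal, preabsorb the sera or change the coupling chemistry before reporting seroprevalence.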